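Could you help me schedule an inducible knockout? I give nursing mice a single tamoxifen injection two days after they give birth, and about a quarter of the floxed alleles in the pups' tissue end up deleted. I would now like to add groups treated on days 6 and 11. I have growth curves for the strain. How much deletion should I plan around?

Most people would scale by pup weight, but that can overshoot measured late deletion tenfold or more. Pilot your own gene for each injection day, since evidence across loci and organs is limited, and prepare for 1% or less on day 11.

Comparing copies inside and outside the floxed region cannot resolve so little, and retained excision circles may mask deletion. At every age, confirm by digital PCR across the recombined junction, calibrated with known mixtures. Include uninduced controls, and combine wells until you have 100 positives.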